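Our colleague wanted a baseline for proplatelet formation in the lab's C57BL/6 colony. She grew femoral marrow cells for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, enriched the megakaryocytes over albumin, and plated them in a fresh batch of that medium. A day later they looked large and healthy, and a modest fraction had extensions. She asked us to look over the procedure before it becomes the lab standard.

Her maturation conditions are sound, but returning the enriched cells to serum probably cost her proplatelets. Megakaryocytes need repeated endomitotic cycles to mature, yet they extend proplatelets almost only in G1. Removing serum seems to hold them in that phase.

She should keep the four days of growth, because earlier arrest could limit ploidy. As soon as the cells come off the gradient, she should wash them gently without serum and plate them in warm, serum-free DMEM. Hirudin can then be omitted, although marrow cells usually need it in serum. She should photograph the wells hourly for 24 hours and report proplatelet-bearing cells as a percentage of all megakaryocytes.

Support for this change comes from one laboratory, and results elsewhere are mixed. Before making it standard, she should divide at least three independent preparations between the old and new media, with equal thrombopoietin. Viability and absolute counts matter, since the death of round cells would also raise the percentage. Any later morphology work should retain serum wells, because starved cells make smaller, more numerous tips.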